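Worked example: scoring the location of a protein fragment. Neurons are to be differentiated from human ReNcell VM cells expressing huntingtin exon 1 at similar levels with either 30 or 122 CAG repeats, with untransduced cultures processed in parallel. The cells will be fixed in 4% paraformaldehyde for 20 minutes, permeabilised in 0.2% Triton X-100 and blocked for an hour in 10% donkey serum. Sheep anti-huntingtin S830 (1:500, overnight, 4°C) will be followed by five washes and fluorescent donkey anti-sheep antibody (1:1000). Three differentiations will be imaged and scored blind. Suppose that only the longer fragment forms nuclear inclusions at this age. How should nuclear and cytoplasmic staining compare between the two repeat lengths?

Formaldehyde fixation and Triton permeabilisation rely on the target being crosslinked in place while its epitopes remain accessible. Exon 1 huntingtin is small and has few lysines, so some soluble fragment could be lost, while compact aggregates may admit antibody only at their surface. To change the pattern, extraction would have to remove nearly all the soluble pool, or masking would have to hide whole inclusions. Neither is likely with an expressed fragment, 20 minutes of fixation before detergent, and a polyclonal antibody that recognises both soluble and aggregated exon 1. These effects mainly limit the use of brightness as a measure of amount.

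Non-specific binding or antibody precipitates could also produce granular cytoplasm or apparent nuclear spots. However, donkey serum matches the secondary, the washing is thorough, and the untransduced cultures reveal both procedural background and any endogenous huntingtin signal. To mimic your result, an artefact would have to favour the nuclei of the 122-repeat cells across three differentiations, despite identical processing and similar expression. That is implausible.

I would expect the 30-repeat neurons to show mainly diffuse or finely granular cytoplasmic staining above the untransduced level, with weaker nuclear signal and no inclusions. The 122-repeat neurons should also show cytoplasmic staining, with bright, discrete nuclear inclusions in a subset of cells. Diffuse signal may fall in cells whose inclusions have recruited much of the fragment, but nuclear inclusions do not imply an empty cytoplasm. Score the fraction of neurons with inclusions inside the counterstained nucleus separately from diffuse intensity in each compartment. The clear difference should be the nuclear inclusions, with cytoplasmic staining present at both repeat lengths.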